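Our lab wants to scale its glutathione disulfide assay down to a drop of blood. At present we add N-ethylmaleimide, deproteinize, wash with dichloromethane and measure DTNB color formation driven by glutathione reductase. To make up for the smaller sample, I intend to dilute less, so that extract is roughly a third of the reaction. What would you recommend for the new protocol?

Diluting less also brings more solvent to the enzyme. At that proportion, expect dichloromethane to take away about half your rate, with chloroform and especially ethyl acetate taking more. Extracting the standards fixes only the calibration.

Remove the N-ethylmaleimide with poorly water-soluble 1-octanol, which leaves roughly 95% of the activity. Give each 150 µL of supernatant three two-minute shakes with fresh 750 µL portions, spinning and removing the upper layer each time. Neutralize directly, with no evaporation. Supporting data are sparse, so test extracted against unextracted GSSG first.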